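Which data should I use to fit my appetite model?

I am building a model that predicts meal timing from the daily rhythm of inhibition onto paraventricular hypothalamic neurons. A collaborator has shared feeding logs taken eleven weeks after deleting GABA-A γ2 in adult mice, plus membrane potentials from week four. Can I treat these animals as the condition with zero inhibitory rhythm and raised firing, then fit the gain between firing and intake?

Not yet, because your model assumes the neurons still exist. This deletion can depolarize them at week four and kill them by weeks eight to twelve, so your gain could describe a lesion. Ask for cleaved caspase-3 staining and reporter-independent neuron counts through week eleven, with Cre-injected wild-type controls. If cells are dying, leave those logs out of the fit. For zero rhythm, use adults in which Cre swaps native γ2 for a constantly expressed copy, after confirming that inhibition persists without a day–night difference and that cells survive throughout.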